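Dear colleague,

Spin down red blood cells after an hour with a reactive bone ceramic, and the liquid above them can be almost colourless. After a day it may be red from burst cells, possibly owing to released ions or rising pH. The brief test clears a material that was merely slow to do damage.

Protein chemists have a similar experience with the TANGO2 family. Mixed with oxidised heme, such a protein may show no spectral sign of binding for hours, perhaps because reduced heme suits it better. These systems share no mechanism that I know of, but in both an impatient "no" later becomes "yes".

I thought of them while reading your outline.

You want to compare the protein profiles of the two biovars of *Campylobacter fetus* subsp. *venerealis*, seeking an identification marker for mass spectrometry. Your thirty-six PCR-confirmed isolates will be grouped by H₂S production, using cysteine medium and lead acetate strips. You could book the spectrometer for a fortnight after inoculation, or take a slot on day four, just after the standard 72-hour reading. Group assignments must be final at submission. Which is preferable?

The earlier slot would define one group entirely by what its members had not yet done. Groups made that way fill up with latecomers. Your white strip is the colourless liquid or the flat spectrum, and your "venerealis" set would probably contain intermedius. A perfectly good marker could then turn up in both groups, and you would reject it.

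Take the later booking. Expect about a fifth of intermedius isolates to be negative at 72 hours, so assign nothing to venerealis then. Continue the sealed cultures, microaerobically at 37 °C with an uninoculated control, and read again on day five. That retrieves most slow producers. Use the second week for L-cysteine transporter PCR on the remaining negatives. Put those giving 714 bp with intermedius, noting the disagreement, and admit only those giving 310 bp to your venerealis group.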